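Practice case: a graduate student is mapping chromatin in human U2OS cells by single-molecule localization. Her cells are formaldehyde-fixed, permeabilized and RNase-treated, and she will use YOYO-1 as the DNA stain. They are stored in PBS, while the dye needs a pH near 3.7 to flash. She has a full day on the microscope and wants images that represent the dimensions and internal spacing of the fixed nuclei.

The usual approach is to swap PBS for acidic solution, but this shrinks the nuclei she wants to measure.

**Question 1. What should she expect from a direct swap into water at pH 3.6?**

She should expect roughly 40% less volume within ten minutes, with neighboring foci tens of nanometers closer. Fixation does not prevent this, and the osmotic prediction of swelling fails. Background is also high, localizations are few and bleaching is fast. The mechanism is unknown, and the size estimate has only narrow support.

**Question 2. How should she reach the required pH?**

She should get there over hours, because a slow change distorts much less. After staining with about 12 nM YOYO-1 for 45–60 minutes and washing, she seals the cells in fresh PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose. The enzyme consumes oxygen and gradually generates gluconic acid. Yesterday's mixture would already be sour and would recreate the sudden drop. A companion preparation should read below pH 4 at around three hours and near 3.7 by five. She records once about 20% of the starting fluorescence remains and isolated flashes appear, using 1–2 kW/cm² near 490 nm.

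**Question 3. How can she tell whether her own nuclei were preserved?**

She prepares cells with a roughly 12-minute EdU pulse and attaches a dye of a different color after fixation. She then collects 3D confocal stacks of the same nuclei before and after acidification, comparing volumes, nearest-neighbor centroid distances and numbers of foci. Around 10% of foci typically go undetected afterward, so slightly longer distances do not demonstrate swelling. Stable values support preservation at confocal resolution, but leave the finest structure unverified. She should not apply the 40% figure to these slowly acidified cells.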